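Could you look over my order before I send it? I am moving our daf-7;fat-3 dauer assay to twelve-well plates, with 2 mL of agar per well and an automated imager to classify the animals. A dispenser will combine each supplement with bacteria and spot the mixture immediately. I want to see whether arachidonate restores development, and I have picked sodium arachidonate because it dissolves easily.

Change the order to methyl arachidonate. With last-minute mixing into food, the free acid can miss a rescue that the ester delivers, and your salt becomes the same species as that acid in buffer. Dispense 1 µL of 100 mM ester in ethanol with each well's bacteria, giving 50 µM over the agar, and match the ethanol in control wells. The salt's weakness is inferred, so run it alongside if you want to check. Before calling any treatment inactive, measure the lipid or its products in washed worms.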